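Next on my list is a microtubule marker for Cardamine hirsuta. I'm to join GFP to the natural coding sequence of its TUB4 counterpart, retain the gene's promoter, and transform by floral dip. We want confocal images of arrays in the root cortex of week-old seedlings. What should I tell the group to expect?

I can predict fluorescence more confidently than filaments. The picture depends on a modified subunit being accepted into a larger assembly, and acceptance can differ across a single plant. If cortex cells leave our fusion in solution, their arrays will seem faint or absent, however normal they are.

In the related Arabidopsis, wild-type GFP-TUB4 labels shoots properly while remaining cytosolic in roots. The T166A substitution gives strong root labelling without reported growth problems, probably by blocking phosphorylation. For Cardamine, both the failure and the fix are only suspicions.

I'll warn the group that the roots may look diffuse, confirm that Thr166 is conserved, and build an alanine version too. I'll compare root cortex in about ten lines per construct, with antibody staining to establish what microtubules are there. If T166A shows them better and leaves elongation, skewing and twisting unchanged, we'll use it.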